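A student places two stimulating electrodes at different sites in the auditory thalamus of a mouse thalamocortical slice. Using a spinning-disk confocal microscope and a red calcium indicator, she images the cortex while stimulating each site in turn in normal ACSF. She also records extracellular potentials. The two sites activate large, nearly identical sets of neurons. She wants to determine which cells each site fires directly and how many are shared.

**1. She should first find, for each site, a current that reliably evokes network bursts in normal ACSF but none in high-divalent ACSF. Why is this better than stimulating gently?**

These bursts, called UP states, can recruit much the same cells from either site, and calcium imaging is too slow to pick out the direct spikes. However, UP states often appear at currents too low for short-latency spiking. Gentle stimulation would lose most direct targets and could make the two inputs seem separate. High divalents restrain the network while allowing strong input.

**2. How does she obtain the maps?**

She images where the early layer 4 field responses are largest and keeps an electrode in layer 5, reading sustained 0.5–3 kHz multiunit activity as an UP state. At each site, she increases a train of four pulses at 40 Hz until UP states occur on consecutive trials, and records a reference movie.

Next she introduces ACSF made with about 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. Each current must now give its original early field potential with no UP state. Wherever bursts remain, she lowers that current and repeats the test in both solutions.

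Still in high divalents, she averages at least nine burst-free trials per site and accepts cells with ΔF/F above three baseline standard deviations across roughly 130 ms. She confirms recovery on washout, then counts the cells common to both maps.

**3. What could still be wrong, and how can she tell?**

Some responses could be polysynaptic, so she patches a sample, requiring latencies below 10 ms and jitter below 1 ms. Cell-attached recordings show how many spikes her indicator misses, and a final application of CNQX plus APV exposes antidromic cells. High divalents may also silence true targets. Finally, the threshold ordering has little data behind it, so she tests graded currents at both sites. Reliable, pulse-locked spikes well below burst threshold could justify using normal ACSF.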